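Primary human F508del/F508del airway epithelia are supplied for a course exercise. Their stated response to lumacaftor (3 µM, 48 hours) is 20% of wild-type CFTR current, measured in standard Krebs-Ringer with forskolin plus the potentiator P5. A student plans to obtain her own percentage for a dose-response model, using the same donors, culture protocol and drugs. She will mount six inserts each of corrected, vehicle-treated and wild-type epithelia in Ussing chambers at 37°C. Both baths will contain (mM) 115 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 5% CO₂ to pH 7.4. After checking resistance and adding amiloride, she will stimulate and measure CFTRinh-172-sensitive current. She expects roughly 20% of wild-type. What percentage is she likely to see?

Using the same donors, culture protocol and drugs removes the main biological reasons for a different percentage. Amiloride and CFTRinh-172 isolate the relevant current, the resistance check catches leaky inserts, and six inserts per group should support a rough estimate. Identical baths provide no chloride gradient, but these epithelia generate their own driving force, and nothing you describe suggests that the reference used one.

That leaves whether her solution matches standard Krebs-Ringer. The sodium, chloride, bicarbonate, divalent cations and glucose are conventional, but there is no phosphate, whereas standard recipes contain roughly 1 to 3 mM. Bicarbonate and CO₂ will hold the pH, so buffering is not a concern.

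Phosphate is also a transported substrate, however. Airway epithelia take it up through sodium-coupled transporters such as SLC34A2, and it feeds the metabolism that supports CFTR phosphorylation and ATP-dependent gating. Internal stores may cushion a short recording, but that uptake, with its effects on ion movement and membrane potential, stops once external phosphate is removed. I therefore cannot treat the omission as neutral.

Would dividing by wild-type cancel any effect? It would only if both currents changed in proportion. Lumacaftor-rescued F508del channels remain few, unstable and poorly gating at 37°C, so their current should closely follow any loss of channel activity. Wild-type epithelia have robust channels, and their maximal current can be limited partly by basolateral chloride supply. The corrected cells are therefore likely to lose proportionally more. Her vehicle group would not reveal this, because it sits in the same bath and has little current to lose.

With the bath as written, I would expect rescue above vehicle but below 20% of wild-type, although the size of the shortfall cannot be calculated from these facts. Before collecting a value for her model, she should switch both baths to the supplier's exact Krebs-Ringer recipe, including its phosphate. Roughly 20% is then a reasonable expectation.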